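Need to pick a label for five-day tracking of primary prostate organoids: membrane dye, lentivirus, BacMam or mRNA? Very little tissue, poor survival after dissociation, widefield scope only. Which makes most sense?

I'd use a membrane dye, because it labels intact fragments immediately, costs little tissue and usually lasts five days in slowly dividing primary cultures.

1. Stain fragments before embedding with DiI or DiD at about 2 to 5 µM in serum-free medium for 15 to 20 minutes at 37°C. Red and far-red dyes avoid much of the autofluorescence.
2. Wash twice, using BSA-coated tubes and tips to limit losses.
3. Plate sparsely in a thin matrix layer on glass with 10 µM Y-27632, so that organoids don't overlap on widefield.
4. Image daily at low exposure with a brightfield frame, and keep a few unstained fragments to check background and toxicity.

Expect mainly outer cells to label and the signal to become punctate. Dye can also transfer between cells, so it suits following organoids or mixed populations but won't prove lineage.

If you need a genetically encoded reporter, mRNA is the next choice, as it expresses within hours, though delivery is patchy and it often fades by days three to five. BacMam is gentle but similarly transient and variable in primary cells. Lentivirus is best for true lineage or longer tracking, but it takes two to three days to show and usually needs dissociation, since it barely crosses set Matrigel. Embedding in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels lets virus in from the medium, though you'd need spare fragments to check that it works for prostate. If you only need each organoid's growth, brightfield with saved positions is enough.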